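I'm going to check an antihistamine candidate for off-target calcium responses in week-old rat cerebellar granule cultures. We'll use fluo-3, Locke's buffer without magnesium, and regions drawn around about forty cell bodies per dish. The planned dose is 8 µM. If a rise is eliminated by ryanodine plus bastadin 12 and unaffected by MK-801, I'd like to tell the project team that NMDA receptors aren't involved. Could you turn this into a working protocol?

That conclusion needs an uptake measurement too. In your preparation, the flame retardant TBBPA gives exactly that imaging pattern while also driving substantial entry through NMDA receptors. It isn't established that other compounds do so, but it is reason to check yours.

1. Image doses below and above 8 µM as well. Pretreat for five minutes with no blocker, 0.5 µM MK-801, 200 µM ryanodine plus 2.5 µM bastadin 12, or all three drugs.
2. Read fluorescence relative to baseline at one and five minutes, and verify that MK-801 blocks 100 µM glutamate.
3. Wherever MK-801 leaves the rise intact, repeat the treatments with 1 µCi ⁴⁵CaCl₂ per four million cells. After ten minutes, rinse with ice-cold calcium-free medium containing 2 mM EGTA, lyse in 0.5 M NaOH, and count.
4. Subtract a matching candidate-free control from every treatment. MK-801 approximately halves background uptake, which could otherwise pass for inhibition of your candidate's effect.

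Tell the team that NMDA receptors are involved at any dose where MK-801 reduces either evoked response. Where it reduces neither, report no detectable contribution.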